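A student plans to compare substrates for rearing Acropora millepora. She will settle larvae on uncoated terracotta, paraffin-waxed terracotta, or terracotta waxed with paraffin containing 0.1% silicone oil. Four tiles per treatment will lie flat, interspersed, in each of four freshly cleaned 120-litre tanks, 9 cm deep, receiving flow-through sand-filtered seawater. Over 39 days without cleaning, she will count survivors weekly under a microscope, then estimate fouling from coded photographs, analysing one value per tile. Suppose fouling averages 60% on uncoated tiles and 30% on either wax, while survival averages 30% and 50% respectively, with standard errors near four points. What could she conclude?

Her tanks may well develop different fouling communities, but each holds all three treatments, interspersed, so a generally good or bad tank affects them alike. To mislead her, the wax effect would have to be concentrated in one tank, requiring an implausible 80-point survival advantage there to average 20. She can include tank as a block and check the four contrasts.

The coatings also do more than deter fouling. Paraffin seals pores, smooths the surface and repels water, while silicone oil can migrate to the surface and weaken adhesion. Either could reduce settlement or loosen spat. However, survival is measured from the initial settlers, and detachment during weekly handling, or any toxicity, would work against wax. These effects are unlikely to manufacture its advantage, although the altered surface could affect corals directly.

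Wax also changes gloss and background colour, which could hide faint films in photographs. It would have to conceal half the fouling to explain this result, which is unlikely for visible algal growth after 39 days.

With standard errors near four points, each difference has an error of roughly six, so both effects are convincing. She can conclude that, in these tanks over 39 days, waxing halved fouling and raised survival from about 30% to 50%. Silicone oil gave no detectable extra benefit, although differences of roughly 11 points remain possible. Reduced overgrowth is a plausible explanation for the better survival, but the experiment does not separately establish that link.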